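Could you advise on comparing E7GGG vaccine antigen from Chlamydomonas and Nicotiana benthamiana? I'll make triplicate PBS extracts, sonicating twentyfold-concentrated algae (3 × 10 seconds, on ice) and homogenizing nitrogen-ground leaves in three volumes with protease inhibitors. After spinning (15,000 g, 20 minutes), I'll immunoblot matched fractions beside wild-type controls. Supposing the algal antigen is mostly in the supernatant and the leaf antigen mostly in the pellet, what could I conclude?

A 15,000 g spin removes unbroken cells, wall fragments, large organelle pieces and large aggregates. Free protein and small particles stay in the supernatant, so your experiment measures solubility in the practical sense of how much antigen reaches a clarified extract. The wild-type lanes establish that the band is E7GGG, and matched fractions let you calculate the supernatant's share within each extract, regardless of differences in biomass or expression.

Buffer composition can move a protein between fractions, which would confound the comparison if each host had its own buffer. Here both are in PBS, with no detergent or denaturant to favour either. Leaf sap will dilute the buffer by roughly a quarter at most and may lower its pH somewhat, but both extracts remain mild saline solutions. A harsher buffer might release the leaf antigen, yet that would not overturn what happens in PBS, which is a relevant medium for an injectable vaccine.

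The disruption methods differ because each suits its material, so the result describes each host together with its extraction procedure. Thorough grinding in liquid nitrogen readily releases soluble leaf proteins such as Rubisco, making poor breakage an unlikely reason for most of the antigen to pellet. The blot will not distinguish aggregation from binding to membranes or other cell structures, and presence in the supernatant does not establish native folding.

If the split is consistent across your triplicates, you can conclude that E7GGG is recovered mainly in the PBS-soluble fraction from Chlamydomonas and mainly in the insoluble fraction from N. benthamiana under these procedures. Report the percentage in the supernatant, with its spread, from unsaturated bands. On this measure, the alga is the more convenient source of soluble antigen, while recovering most of the leaf antigen would require an additional solubilization step.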